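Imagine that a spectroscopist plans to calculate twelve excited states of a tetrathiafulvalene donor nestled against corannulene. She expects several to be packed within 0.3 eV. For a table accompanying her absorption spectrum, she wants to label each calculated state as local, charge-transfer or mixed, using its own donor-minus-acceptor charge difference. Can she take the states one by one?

You may remember that crowding like this can make recombination couplings far larger by two-state fragment charge difference than by the multistate version. Accounts vary between labs, so anyone needing those couplings should compare both schemes on their own complex. But look at what goes in her table. Each label describes an adiabatic state just as it was calculated, and no coupling enters. Its own charge difference answers her question. She should go down the rows, writing local for values near zero, charge-transfer for magnitudes near two, and mixed for those between.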